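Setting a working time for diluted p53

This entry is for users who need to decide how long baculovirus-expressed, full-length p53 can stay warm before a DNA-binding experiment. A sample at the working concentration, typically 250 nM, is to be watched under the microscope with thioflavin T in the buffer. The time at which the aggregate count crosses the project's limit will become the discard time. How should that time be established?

The natural first choice is a standard 10 or 20 µM stain, but that underreports this protein's aggregation and could make your discard time too late.

1. Record with 1 µM ThT, which reveals particles without significantly altering their formation.
2. Incubate a solvent-matched sample without dye, to provide an undisturbed reference.
3. At the proposed cutoff, wash both identically, restain at 1 µM and image promptly, so detection is equal. Confirm that the reference is clearly visible and the counts agree.
4. Set the discard time from the 1 µM recording.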